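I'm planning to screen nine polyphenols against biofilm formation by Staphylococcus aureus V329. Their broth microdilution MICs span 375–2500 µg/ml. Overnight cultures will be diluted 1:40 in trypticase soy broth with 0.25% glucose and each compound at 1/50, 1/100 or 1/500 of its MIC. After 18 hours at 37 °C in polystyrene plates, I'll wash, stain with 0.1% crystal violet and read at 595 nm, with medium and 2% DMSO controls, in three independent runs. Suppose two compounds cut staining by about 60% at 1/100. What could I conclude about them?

Crystal violet reports the biomass left attached after washing, so my first thought is whether a 60% drop could just mean that the compounds killed the bacteria. Let's look at the doses. One hundredth of your MICs is 3.75–25 µg/ml, which is between six and seven twofold dilutions below the concentration needed to stop visible growth. Killing generally takes the MIC or more, and appreciable slowing of growth usually appears within a few dilutions of it.

Could the biofilm conditions make the cells that much more sensitive? A different broth might shift an MIC a few-fold, but hardly a hundredfold. Your 1:40 inoculum is also roughly a hundred times heavier than a standard MIC inoculum, which tends to make inhibitors less effective. Those cultures need only five or six doublings to reach full density and have 18 hours to do it, so even slightly slower growth would barely affect the final yield. Loss of living cells isn't a credible explanation for an effect this large.

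The DMSO control accounts for the solvent, and a 60% reduction that holds across three independent runs is well beyond the usual scatter of this assay. The 1/50 and 1/500 wells will show how the effect depends on dose.

So you could conclude that these two compounds inhibit biofilm formation by V329 on polystyrene, cutting attached biomass by about 60% at concentrations far below those that inhibit growth.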